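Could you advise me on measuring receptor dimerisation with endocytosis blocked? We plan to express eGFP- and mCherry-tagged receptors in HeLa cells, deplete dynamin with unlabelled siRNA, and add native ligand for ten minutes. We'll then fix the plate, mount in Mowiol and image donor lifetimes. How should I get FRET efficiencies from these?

Whenever a treatment precedes an optical measurement, I ask whether it brings light of its own, because the detector will credit that to the label. The dynamin inhibitor dynasore does. It can survive fixation and rinsing and drag apparent eGFP lifetime from about 2.0 to 0.7 ns, imitating strong FRET. Even treated donor references can't reliably correct that, so it calls for advance blanks and an anisotropy check.

Your block, however, comes from unlabelled RNA, which emits nothing in the donor channel. Use the ordinary method. Put donor-only wells, given the same siRNA, in every plate row. Then calculate E = 1 − τDA/τD from that row's lifetimes with and without acceptor.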